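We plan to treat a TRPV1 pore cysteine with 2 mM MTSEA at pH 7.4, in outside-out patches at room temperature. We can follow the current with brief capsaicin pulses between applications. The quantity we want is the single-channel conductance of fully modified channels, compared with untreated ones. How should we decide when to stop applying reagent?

One high dose raises the question of whether the response has stopped tracking its input, so that a real loss goes unseen. In worms, detergent can strip lamin from nuclei normally despite missing phosphorylation sites, possibly because the remainder suffice. Likewise, millimolar MTSEA can nearly saturate pore modification, apparently because a slow conformational step sets the pace, and tenfold less may then only halve the rate.

That misleads only when you predict a rate or infer something from one. You want the conductance of the finished product, which carries the same adduct however long it took to form. Apply fresh 2 mM reagent until further applications cause no further change, wash out, and measure the unitary currents as usual.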